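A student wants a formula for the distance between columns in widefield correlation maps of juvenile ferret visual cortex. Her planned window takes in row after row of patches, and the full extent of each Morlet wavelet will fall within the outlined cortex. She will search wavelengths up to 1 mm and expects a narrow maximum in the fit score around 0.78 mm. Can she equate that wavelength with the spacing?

The usual approach takes the best-scoring wavelength, and its flaw is that some wavelength wins even without columns. A constant map in a hand-drawn ferret region yields about 0.9 mm, which is why fits are normally checked against one.

To see whether that matters here, begin with the signal. Columns that respond together make correlation rise and fall across the cortex. Assume that this pattern is locally sinusoidal:

C(x) = b + a cos(2πx/Λ),

where Λ is the spacing and b is shared background correlation. Outlining the cortex multiplies C by a mask M, equal to one inside and zero outside. A normalized wavelet W of wavelength λ then scores

S(λ) = |Σ M(x) C(x) W(x; λ)|.

For this student, M equals one under every wavelet, so the outline drops out. A zero-mean wavelet also cancels b. Only the cosine remains, and over many cycles it produces a peak near λ = Λ. Her narrow maximum, well short of 1 mm, also excludes a simple drift toward the longest wavelength.

She should average the winning wavelengths across seeds and use that as each animal's spacing.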